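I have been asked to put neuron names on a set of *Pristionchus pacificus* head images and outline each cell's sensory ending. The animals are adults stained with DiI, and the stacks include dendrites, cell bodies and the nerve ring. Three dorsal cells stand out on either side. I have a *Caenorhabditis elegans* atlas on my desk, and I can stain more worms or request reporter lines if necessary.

My first impulse is to write ASK, ADL, ASI, straight from the atlas. But that assumes the same neurons take up dye in both species. If one homolog stops filling and a neighbor starts, I still see three cells. That appears to be the case here: ASI is unfilled, the putative ADF is filled, and the likely order is ADF, ASK, ADL. Copying would cost me all three names, so I need evidence beyond the pattern.

First, I will find ADL by its axon, the only one that bypasses the amphid commissure to enter the nerve ring laterally and branch dorsally and ventrally. This matters most. Cilia would mislead me, since ADL has two in *C. elegans* and one here.

Second, I will co-stain fresh adults with DiO. It should enter just ADL and the more ventral ASJ. From ADL at the back, I can count forward to ASK and then ADF.

Third, I will use reporters characterized in *P. pacificus*, since orthologous promoters can label different cells. *Ppa-odr-7* should mark my front cell plus the more ventral AWC. *Ppa-odr-3* should mark my middle cell plus the putative AWA.

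Only then will I draw outlines. ASK and ADL should each have one cilium. For ADF, I need a large, irregular compartment about 14 µm behind the nose, with two cilia extending into the channel. I will calibrate that distance on a few stacks and remember that bundled cilia could look single. AWA also has two, but does not fill. Sheath entry order and channel position cannot settle doubts, as they can differ between sides.

My legend should say that ADL is well supported, while ADF is named largely for its shape, with little ultrastructure behind it. Neither name establishes function. If dauers arrive later, I will map them afresh.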